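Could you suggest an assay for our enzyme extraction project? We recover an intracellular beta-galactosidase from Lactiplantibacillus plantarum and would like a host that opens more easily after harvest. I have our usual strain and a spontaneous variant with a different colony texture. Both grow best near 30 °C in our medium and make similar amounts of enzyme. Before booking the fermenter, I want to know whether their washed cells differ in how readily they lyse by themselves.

The condition I would be most careful to include is plain buffer at 37 °C. At your growth optimum, both strains may lyse too slowly to rank. The customary accelerator, Triton X-100, disrupts membranes and may thereby cancel the very difference you hope to exploit.

1. Grow three or more separate cultures of each host to roughly OD600 0.6.
2. Wash and suspend them at roughly 0.7 in 50 mM potassium phosphate, pH 7.0.
3. Give each culture four treatments: 30 °C alone, 30 °C with 0.05% Triton, 37 °C alone, and 37 °C with 0.05% Triton. Sacrifice extra controls before either warm treatment.
4. Follow OD600 every 15 minutes, continuing longer if it hardly falls. After blank subtraction, percentage lysis is 100 × (1 − current OD/initial OD).
5. Rank the hosts within each treatment, taking culture variation into account, and rerun on a fresh day.

I am borrowing these temperatures from limited lactococcal evidence, so verify that warming helps. Also measure active enzyme release under your process conditions, since the ranking may change there.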